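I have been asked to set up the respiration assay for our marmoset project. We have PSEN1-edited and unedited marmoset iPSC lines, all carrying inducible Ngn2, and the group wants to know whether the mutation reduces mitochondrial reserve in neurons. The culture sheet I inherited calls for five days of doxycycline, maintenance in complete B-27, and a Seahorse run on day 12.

Complete B-27 catches my eye, because its vitamin E, glutathione, catalase and superoxide dismutase could buffer the stress that separates the genotypes. Mutants might then look normal.

When doxycycline ends on day 5, I will put every line into Neurobasal Plus with 2% B-27 minus antioxidants, keeping the other supplements and feeding every three days. That becomes my primary comparison.

I also need a day 20 plate. With Ngn2 alone, the deficit may take that long, whereas co-inducing miR-9/9* and miR-124 can bring it out by day 12.

After baseline, I will inject oligomycin, titrated FCCP, and rotenone with antimycin A. My endpoint is spare capacity, calculated as (FCCP rate − final rate)/(last baseline rate − final rate). Nuclear counts and maturation markers will help exclude cell loss and slow differentiation.

The human evidence is thin, labs disagree, and marmoset cells may behave differently, so I will pilot this alongside wells in complete B-27. Any deficit goes into my report as vulnerability under reduced antioxidant support.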